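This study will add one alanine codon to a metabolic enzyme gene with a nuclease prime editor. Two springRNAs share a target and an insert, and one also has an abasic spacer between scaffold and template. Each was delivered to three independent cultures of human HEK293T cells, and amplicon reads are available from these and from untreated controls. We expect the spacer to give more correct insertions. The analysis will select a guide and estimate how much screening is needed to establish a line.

The expectation of a gain would be unsafe in zebrafish embryos. There, an abasic spacer reduces scaffold copying without detectably adding exact alleles, and a substantial improvement calls for a guide with a homology arm. Our material is cultured human cells, where the spacer can increase exact insertion. We will therefore carry out the ordinary comparison of the two guides, with no redesign.

1. We will apply identical quality filters to every sample and align reads to the reference and the intended allele. The untreated controls will show the background from amplification and sequencing.
2. Each read will be classed as exact, imprecise insertion, indel only or unedited. An exact read must contain the codon with both junctions intact. Reads containing scaffold will be tallied within the imprecise class.
3. The primary outcome will be yield, calculated for each culture as exact reads divided by all reads. Precision, calculated as exact reads divided by edited reads, will be a secondary description of product purity.
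4. The culture will be the unit of replication. We will show every value and report the difference in mean yield with its confidence interval. The size of the benefit at this target will come from those measurements.
5. We will take the spacer guide forward if its yield is higher, as expected. If the interval is too wide to support a choice, we will repeat the transfections with more cultures.
6. Screening effort will be based on the chosen guide's measured yield. Because reads count alleles and each cell may carry several copies of the gene, we will treat this as a rough estimate and revise it after genotyping the first plate of clones.
7. Every retained clone will be sequenced across the site to confirm the insertion and identify changes on its other alleles.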